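Can more replicates make up for counting in the wrong place?

Retinas dissected for flat mounting lose some of their thinly populated margin, so the surviving tissue gives an inflated cell density. Adding more animals only makes the inflated figure more precise.

Likewise, when adrenal tumour cells are seeded in drops of gel, organoids develop outside the drops. Photographing just the gel undercounts them, whether one well is examined or fifty. In both cases, every repeat omits the same distinctive portion.

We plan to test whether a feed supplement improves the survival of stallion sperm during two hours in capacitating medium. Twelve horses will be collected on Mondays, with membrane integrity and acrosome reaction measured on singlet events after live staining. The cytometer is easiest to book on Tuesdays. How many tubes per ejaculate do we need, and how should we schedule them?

Every tube will pass through the same singlet gate, and a selective omission never averages out. The uncounted territory here consists of clumps, which in this medium are formed by motile sperm. Integrity will read roughly 20–30 points low and total acrosome reaction high. A supplement that produced more swimmers could have its benefit hidden.

Schedule around recovering those live, agglutinated cells. On Monday, record total motility, stain for 30 minutes with fixable viability dye, and fix in 2% paraformaldehyde. Replace the fixative with wash buffer before refrigerating, for up to 48 hours, since a day in dye and fixative falsely raises acrosome reaction. On Tuesday, disperse with 1% Triton X-100, wash, and stain with FITC-PSA in Accumax. Confirm in a pilot that integrity approaches or exceeds motility, then set tube numbers from that pilot's variance.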